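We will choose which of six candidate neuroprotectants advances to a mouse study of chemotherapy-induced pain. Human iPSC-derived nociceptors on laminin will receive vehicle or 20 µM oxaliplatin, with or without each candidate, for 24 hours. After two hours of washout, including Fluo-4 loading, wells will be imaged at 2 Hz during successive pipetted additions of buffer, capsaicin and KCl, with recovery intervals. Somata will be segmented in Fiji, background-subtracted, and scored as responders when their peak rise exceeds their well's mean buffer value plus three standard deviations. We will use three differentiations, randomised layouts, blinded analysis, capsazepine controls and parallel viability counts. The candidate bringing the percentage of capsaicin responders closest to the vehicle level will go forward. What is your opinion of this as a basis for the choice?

Consider how a candidate could win this comparison without protecting the neurons. It might simply block TRPV1, although two hours of washout makes lingering block less likely. It might kill the most sensitive cells, but viability counts and KCl responses should expose substantial loss. Capsazepine establishes that the capsaicin signal depends on TRPV1, and adding KCl last keeps it from disturbing that signal.

None of those checks examines the threshold, which each well sets from its own buffer response. Pipetting buffer is a mechanical stimulus, and oxaliplatin can make nociceptors more mechanically sensitive and spontaneously active. The buffer period may therefore contain part of the injury you want to measure. Even a few strongly responding cells would raise the mean and especially the standard deviation, so treated wells would face a higher bar than vehicle wells. Unchanged or enhanced capsaicin responses could then yield fewer scored responders.

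That distortion would carry into the ranking. A candidate that calmed background activity would lower its own threshold and might appear to overshoot vehicle. One that worsened background activity could pull an elevated responder percentage down to the vehicle level and look protective. Capsazepine would still suppress responses, viability could be normal, and the bias could recur in all three differentiations. It would matter little if capsaicin responses towered over every threshold, but these are often modest in iPSC-derived nociceptors, so I would not assume that.

I would use the assay to choose only after two changes to the analysis. First, apply one ΔF/F threshold to all conditions within each differentiation, derived from vehicle wells, measuring each cell's rise from its baseline just before the addition. Second, score buffer responses as a separate outcome, and require the winner to bring both these and capsaicin responses towards vehicle levels. I am confident that the present threshold is vulnerable to treatment effects, and moderately sure that the risk is large enough to send the wrong candidate into mice.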